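A clean sequence trace from lizard blood can conceal a second parasite. Primers designed for Hepatozoon can prefer its relative Schellackia when both are present, so the intended target goes unrecorded.

In human genomes, many duplication junctions are distinctive enough to detect, yet few error-free short reads cross them, probably because they sequence poorly. In both cases, what looks recoverable on paper differs from what is recovered.

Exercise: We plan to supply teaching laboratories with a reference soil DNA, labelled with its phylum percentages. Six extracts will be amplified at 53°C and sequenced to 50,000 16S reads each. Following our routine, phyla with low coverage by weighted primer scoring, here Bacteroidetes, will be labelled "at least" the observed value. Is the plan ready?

Solution: This plan also treats expected recovery from a mixture as actual recovery. The coverage score resembles the parasite primers' intended specificity, or the junction's distinctiveness: none measures performance in the sample. Bacteroidetes could be the favoured template here, possibly because other phyla match worse. "At least" would then send every recipient further from the truth.

The labels need more support, because low predicted coverage can accompany overrepresentation. Add a plain count of mismatches to the scoring, as it may correspond better to sequencing. On the same six extracts, run qPCR with plasmid standards for total bacteria and each major or flagged group. Compare the resulting shares with read shares, testing for both surplus and shortfall, and print both estimates without "at least".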